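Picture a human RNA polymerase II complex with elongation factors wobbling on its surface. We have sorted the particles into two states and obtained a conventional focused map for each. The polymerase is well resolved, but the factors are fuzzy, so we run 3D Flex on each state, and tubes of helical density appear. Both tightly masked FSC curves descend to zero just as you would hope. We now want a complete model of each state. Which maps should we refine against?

You can't tell until you take the mask off. The two halves of a flexible reconstruction share their deformation model, so they may agree on noise. When that agreement is out in the solvent, a tight mask hides it.

So compute unmasked FSCs from the unfiltered halves, flexible and conventional, and look all the way to Nyquist. Does the flexible curve level off above zero, or climb again, while the conventional one stays down? That suggests overfitting, and you should distrust detail from that point onward.

You can still use those helical tubes if their resolution is clearly coarser. Low-pass filter the flexible map to that local resolution, and fit the factors with distance restraints, without reading side chains. Then refine the whole complex against the focused map, holding on to reference restraints.

Judge each state separately, because one may be affected and the other spared, and the cause isn't established. Where the unmasked curve is clean and the density improves, you may refine against the flexible map to its local resolution.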